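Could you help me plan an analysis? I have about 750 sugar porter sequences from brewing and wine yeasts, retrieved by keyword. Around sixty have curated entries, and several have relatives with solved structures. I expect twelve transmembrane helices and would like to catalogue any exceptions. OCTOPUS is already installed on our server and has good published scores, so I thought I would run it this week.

Begin by testing several predictors, through your own pipeline, on well-characterized members of each large subfamily. Similar sequences repeat the same error, so accuracy can fall tens of points below published scores, even for profile-based tools. The evidence comes from GPCRs and older software, and labs disagree on rankings, so check what holds for your yeasts.

Then build the catalogue.

1. Estimate the twelve-helix fraction from the curated entries, since keywords admit nonmembers.
2. Remove any transit or signal peptides. Where you removed a signal peptide, constrain the new N-terminus to be non-cytosolic.
3. Transfer experimental topology from homologs exceeding 40% identity and 80% of the query's length, with every helix aligned.
4. Weight each predictor by its per-protein accuracy, from 0 to 1, and experimental evidence by about 20.
5. At each residue, divide the weight behind each label by the total weight. Use these supports to constrain a topology hidden Markov model.
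6. Average the posterior probabilities along the best path to obtain reliability. Start with a 0.85 cutoff and recalibrate it.
7. Inspect low scores, split votes and counts other than twelve before listing any exception.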